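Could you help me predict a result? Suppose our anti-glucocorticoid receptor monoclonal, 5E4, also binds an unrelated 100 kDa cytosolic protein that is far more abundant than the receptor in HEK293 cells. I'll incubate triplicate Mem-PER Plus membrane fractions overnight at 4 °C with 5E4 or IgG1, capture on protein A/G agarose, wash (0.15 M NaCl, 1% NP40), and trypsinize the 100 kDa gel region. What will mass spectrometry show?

My first question is whether a cytosolic protein would reach the antibody at all, since I am starting from a membrane fraction. Mem-PER Plus permeabilizes cells, releases cytosol and then solubilizes the remaining pellet. That is an enrichment, and I would roughly expect a few percent or more of a soluble protein to carry over. For an abundant protein, that is ample for overnight capture and mass spectrometry.

Could fractionation reverse the ranking? The receptor is itself mostly soluble, in cytoplasm and nucleus, so it is depleted too. The two losses needn't cancel exactly, but preferential retention or tighter binding of the receptor would have to overcome a large abundance gap. Any membrane-associated receptor pool is probably small, so I think that unlikely. Physiological salt and NP40 should preserve reasonable antibody binding, and the gel slice will probably include both proteins, since the receptor runs at roughly 95 kDa.

Then I ask what the IgG1 comparison cancels. It shares the extract, beads and washes, so it accounts for sticky membrane proteins and general background. It lacks the 5E4 binding site, so the cross-reacting protein will look just as specific as the intended target.

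I therefore expect the unrelated 100 kDa protein to be the dominant 5E4-enriched hit in all three replicates, with little or none in the IgG1 samples. Glucocorticoid receptor should give far fewer peptides and may go undetected. That result would reflect real antibody binding, although it would not show that the protein resides in membranes.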